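Dear student,

When does an infected cell look uninfected? With a fluorescent reporter virus that fuses and kills cells, it happens as they die: the glow fades, although their clustered nuclei may remain attached. Any process that extinguishes its own indicator can put the most affected objects in the wrong category.

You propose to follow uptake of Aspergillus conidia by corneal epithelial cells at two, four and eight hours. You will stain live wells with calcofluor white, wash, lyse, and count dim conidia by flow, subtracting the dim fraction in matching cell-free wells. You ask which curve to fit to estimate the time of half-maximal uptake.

Any fit would assume that darkness has just one meaning, although an inhibited organism may darken wherever it sits. Read conidia for the dying cells, and calcofluor for the reporter. Bronchial cells leave external conidia weakly stained, probably by arresting germination. I suspect corneal cells could too, making uptake appear too early and too extensive.

Your subtraction cannot remove dimming that occurs only in coculture. Before fitting anything, run parallel wells with prelabelled conidia. Fix at each time, label membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes), and score complete enclosure in confocal z-stacks. Unless flow gives distinct populations and matching percentages, fit the imaging data.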